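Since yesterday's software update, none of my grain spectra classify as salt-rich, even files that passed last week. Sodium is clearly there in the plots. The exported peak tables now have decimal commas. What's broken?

Almost certainly, the update changed the export's number format and your classifier still expects decimal points. A mass such as 22,99 is then read as text, turned into a missing value or split across two columns, so the sodium test fails for every grain. Your spectra themselves should be fine.

To confirm it, open a new export in a plain text editor beside last week's export of the same grain. Avoid Excel, which can silently reinterpret the numbers. Run both through the classifier. If the old table passes and the new one fails, the export is responsible.

The cleanest fix is to set the decimal separator back to a point in the software's export or regional settings, then export again from the raw files. If there is no such option, the program may now follow the computer's regional format, so set that to English (UK or US) and restart the program. Alternatively, change how the classifier reads the tables. In pandas, use decimal="," in read_csv, adding sep=";" if semicolons now separate the columns. Don't replace every comma with a point, because that destroys any commas serving as column separators.

If classification still fails with decimal points restored, print the sodium mass and intensity that the classifier actually loads, and check for renamed headers, reordered columns or changed intensity units. If even last week's untouched table fails, the update has also affected the classifier, so check its import locale and saved rules. Rolling back to the previous version should keep you working while the vendor investigates.

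Once it works, rerun everything processed since the update, including grains assigned to other classes, since those labels may also be wrong. Make unreadable numbers raise an error, and keep a few known spectra to test after future updates.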